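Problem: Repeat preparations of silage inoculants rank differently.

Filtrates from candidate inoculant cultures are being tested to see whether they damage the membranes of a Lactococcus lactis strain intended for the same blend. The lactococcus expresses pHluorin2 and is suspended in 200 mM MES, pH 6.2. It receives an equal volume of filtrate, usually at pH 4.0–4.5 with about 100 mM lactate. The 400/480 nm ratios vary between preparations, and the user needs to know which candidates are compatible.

Possible cause: Acidic filtrate rich in lactate can dull the reporter and obliterate its two excitation peaks despite the buffer. The ratio can then make a harmless partner look damaging or a damaging one look harmless. Acid and lactate together can also kill cells.

Remedy: The essential changes are neutralizing the samples and checking spectral shape.

1. Titrate filtrates to pH 6.2 with NaOH.
2. Combine them 1:1 with buffered cells for 30 minutes. Alongside them, run sterile medium, neutralized producer and non-producer filtrates, and a treatment known to permeabilize your strain completely. The Listeria standard, 10 µg/mL nisin, needs verifying for lactococci.
3. Record emission at 520 nm, exciting at 400, 440 and 480 nm.
4. Compute a = (F400 − 2×F440 + F480)/3200 for every well, including those that seem unaffected. A positive value indicates a trough between the peaks.
5. Reject wells where a is zero or negative, check their pH and rerun them. For faint or marginal wells, compare a complete excitation scan with the controls. Permeabilization at pH 6.2 leaves both peaks in place.
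6. For accepted wells, find R = F400/F480, then percent intact = 100×(R − Rpermeabilized)/(Rmedium − Rpermeabilized). Flag values of 50% or less.
7. Add an equal volume of rich broth and follow the rise in absorbance at 600 nm over four hours against untreated and antibiotic controls. This reveals inhibition that leaves membranes whole.
8. Retest flagged candidates with new filtrate set precisely to pH 6.2, as leftover acidity may cause spurious hits.

Limits: Evidence for the loss of peaks is narrow and comes from a Listeria sensor, and its mechanism and frequency are unknown. Compare spectra with raw and neutralized control filtrates to check your own strain. A valid negative holds only for the strain, dose and culture conditions used.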